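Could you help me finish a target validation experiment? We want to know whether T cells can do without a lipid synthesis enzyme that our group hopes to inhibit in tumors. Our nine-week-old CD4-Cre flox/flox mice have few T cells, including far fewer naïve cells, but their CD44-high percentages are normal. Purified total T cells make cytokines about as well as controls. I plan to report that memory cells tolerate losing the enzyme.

That report could declare the enzyme dispensable using cells that still make it. When mutants fare badly, rare cells that escaped Cre can expand and fill the CD44-high compartment, pulling bulk assays toward wild-type behavior. Neither youth nor normal percentages excludes this.

1. Before any more functional work, sort naïve, CD62L+CD44+ and CD62L−CD44+ fractions from both CD4 and CD8 cells. Test each for floxed and deleted alleles by genomic PCR. Your conclusion depends chiefly on this step.
2. Quantify mixed fractions by qPCR. Take the floxed exon's Ct minus an unaffected locus's Ct, then subtract the same difference for Cre-negative floxed cells to get ΔΔCt. With r = 2^(−ΔΔCt), the share of cells keeping a copy lies between r and 2r, capped at one.
3. Remove that share from the absolute counts, and repeat the cytokine assay on subsets with confirmed deletion.

Undeleted CD44-high cells would mean that mutants fail to persist or compete. They would give no evidence that memory cells can form or function without your target.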